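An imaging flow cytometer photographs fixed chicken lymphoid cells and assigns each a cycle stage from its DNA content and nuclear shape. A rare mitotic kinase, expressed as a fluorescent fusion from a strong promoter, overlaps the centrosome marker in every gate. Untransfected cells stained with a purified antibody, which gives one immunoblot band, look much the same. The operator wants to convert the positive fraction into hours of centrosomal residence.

First replace the labels with a fluorescent knock-in at the kinase's own locus. The reason follows from what the cytometer counts.

Let f be the fraction of cells that would normally carry centrosomal kinase, and q the chance that any other cell scores positive. Assuming true positives are detected, the measured fraction is p = f + (1−f)q. As q approaches one, p approaches one regardless of f.

Overproduction can raise q by loading centrosomes at the wrong stages. An antibody might raise it by recognizing a permanent protein that comigrates with the kinase, an unproven possibility that staining depleted cells can test. Thus neither matching values nor larger counts establish f.

Lower q by fusing mNeonGreen to the endogenous gene, choosing a tandem tag over stronger expression if detection is poor. Verify the insertion, normal growth and normal mitotic duration. Film cells alongside red tubulin and subtract arrival time from departure time. That interval divided by cycle length should roughly match the new positive fraction. Call the kinase undetectable outside it.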